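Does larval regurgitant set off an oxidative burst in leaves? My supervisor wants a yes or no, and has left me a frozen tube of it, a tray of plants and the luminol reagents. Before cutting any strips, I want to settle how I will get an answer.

A "no" from untreated regurgitant would be unconvincing. With *Mythimna loreyi* on rice, even 1:500 can blot out the luminol signal of a genuine burst. Boiling probably won't cure that, and diluting further costs activity. My plan is therefore 3.5 kDa dialysis, then the retained portion at about 1:100, tracked against water-treated strips from baseline to five hours. Other insects may differ, so I'll confirm that known peroxide reads properly in this material. Even then, a negative answer won't exclude small elicitors lost through the membrane.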